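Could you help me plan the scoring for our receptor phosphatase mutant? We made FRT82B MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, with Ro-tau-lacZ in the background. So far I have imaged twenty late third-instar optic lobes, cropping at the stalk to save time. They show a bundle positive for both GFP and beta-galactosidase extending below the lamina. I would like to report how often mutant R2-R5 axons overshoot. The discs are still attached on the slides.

Put those slides back on the microscope before calling this a phenotype. The bundle could be Bolwig's nerve, which normally runs beyond the lamina. It is expected to show GFP despite Tub-Gal80, and Ro-tau-lacZ labels it too. Scoring double-positive bundles could therefore make every intact lobe look defective.

First, collect stacks spanning the entire disc, stalk and lobe. Your cropped images cannot show where a fiber originates.

Second, dissect some full-genotype larvae that have had no heat shock. You should see a single green bundle entering the brain, with no labeled retinal growth cones in the lamina or medulla. Animals lacking GFP cannot provide this reference. The expectation comes from limited observation and has no tested mechanism, so it is worth seeing with your own Gal80 insertion.

Third, mark the nerve in every stack and remove it from all counts. Its route begins near the mouth hooks, passes over the eye-antennal disc and through the stalk, and finishes in the larval optic neuropil. None of its cell bodies are in the disc. When it is missing, look into dissection damage, inadequate depth or loss of the driver or reporter.

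Fourth, trace each remaining axon to a GFP-positive soma in the disc before calling it mutant. If crowding prevents this, make sparser clones.

Fifth, classify the traced cells, using Ro-tau-lacZ for R2-R5 and adding a nuclear Senseless stain to recognize R8.

Sixth, put wild-type FRT82B clones through the identical procedure. Occasional R2-R5 axons close to the nerve reach the medulla normally, so your claim depends on an excess over that baseline.

Finally, confirm that samples with no labeled disc cells contribute no axons. A glowing nerve alone is no reason to reject a cross, whereas labeling throughout the photoreceptor field suggests that Gal80 is missing.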